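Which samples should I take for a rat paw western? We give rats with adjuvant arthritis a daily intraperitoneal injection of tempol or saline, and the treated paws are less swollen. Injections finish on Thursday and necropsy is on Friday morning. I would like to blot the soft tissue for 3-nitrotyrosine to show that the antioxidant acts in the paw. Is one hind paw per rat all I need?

You also need a Friday injection. Measure swelling, give tempol or saline, and euthanize each rat 30 minutes later, freezing the tissue immediately. Tempol is short-acting. In inflamed mouse skin, it lowers 3-nitrotyrosine within half an hour, but the signal returns to diseased levels by the next day even when pathology improves. Your current schedule could therefore give a negative blot from a working drug. The evidence is thin and paws may differ, so first pilot 30 minutes, a few hours and 24 hours, each with saline controls.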